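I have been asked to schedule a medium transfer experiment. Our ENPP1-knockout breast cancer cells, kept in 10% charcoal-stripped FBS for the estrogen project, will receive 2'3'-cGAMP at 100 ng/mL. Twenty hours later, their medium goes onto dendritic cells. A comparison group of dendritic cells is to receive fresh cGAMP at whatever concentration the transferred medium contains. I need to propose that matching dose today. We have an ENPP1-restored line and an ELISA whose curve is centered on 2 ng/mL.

The matching dose depends on what could destroy cGAMP overnight. The knockout cells supply no ENPP1, which leaves the serum. Ordinary FBS carries soluble ENPP1 activity, and since charcoal mainly takes out small lipophilic molecules, my instinct is to predict nearly empty medium by morning. But keeping most of the protein does not mean keeping every enzyme active. Stripped FBS can lack cGAMP-hydrolyzing activity, so I will propose a dose close to 100 ng/mL. Planning for a trace could underdose the comparison group tenfold or more.

Before the transfer, I will confirm that figure.

1. I will wash off any ordinary growth medium and add fresh stripped-serum medium to knockout cells, restored cells and wells without cells.
2. Spare wells of each line will get an ENPP1 inhibitor 30 minutes early. The wells meant for transfer need no protection.
3. I will add cGAMP at 100 ng/mL and sample immediately and at 20 hours.
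4. Dilution is expected concentration divided by curve midpoint, so starting, knockout, cell-free and fully inhibited samples all go in at 1:50. The restored line also gets 1:10 and 1:2.
5. Recovery is the final concentration over the starting concentration. Cell-dependent loss is 1 − (recovery with cells / recovery without cells).
6. The matching dose is the measured starting concentration multiplied by knockout recovery, adjusted for any dilution at transfer.

Only the uninhibited restored line should lose much. If the cell-free wells drop, I will suspect the serum lot. If knockout wells drop while those hold, I will look for leftover ordinary serum and see whether the inhibitor rescues them.

The missing activity has been reported for just one commercial product, and its cause is unknown. My proposed dose therefore stays provisional until our own bottle passes the cell-free check.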